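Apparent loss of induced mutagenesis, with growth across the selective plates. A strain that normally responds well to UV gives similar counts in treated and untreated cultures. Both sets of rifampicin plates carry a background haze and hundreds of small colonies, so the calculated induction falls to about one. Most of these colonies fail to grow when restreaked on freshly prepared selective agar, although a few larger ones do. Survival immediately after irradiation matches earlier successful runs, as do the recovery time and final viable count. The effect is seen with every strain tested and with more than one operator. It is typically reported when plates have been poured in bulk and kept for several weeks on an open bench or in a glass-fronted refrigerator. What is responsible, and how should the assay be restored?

The most likely cause is degraded rifampicin in the stored plates. The drug loses activity with light exposure and time, allowing sensitive cells to form a haze and small colonies that swamp the true mutants in both cultures. The few larger colonies that survive restreaking are the real mutants, and the normal survival shows that the UV treatment is working.

Pour new plates from a fresh stock, typically 50 mg/ml in DMSO, kept in dark aliquots at −20 °C. Add it to agar cooled to about 50 °C, mixing well, at the previously validated concentration (usually 100 µg/ml for E. coli). Store the plates wrapped in foil at 4 °C, use them within one to two weeks, and incubate them in the dark.

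To confirm the cause, spread the same treated and untreated cultures on old and new plates. The new ones should show a clear background, discrete colonies and restored induction. If they also turn hazy, suspect the powder, a dilution error or addition to overheated agar, and remake them with a new lot. If haze persists only at heavy inocula, keep to about 10⁸ cells per plate.

Repeat the affected experiments, because counting only the large colonies will not reliably rescue the data. Check each future batch with the sensitive parent and a known resistant mutant.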